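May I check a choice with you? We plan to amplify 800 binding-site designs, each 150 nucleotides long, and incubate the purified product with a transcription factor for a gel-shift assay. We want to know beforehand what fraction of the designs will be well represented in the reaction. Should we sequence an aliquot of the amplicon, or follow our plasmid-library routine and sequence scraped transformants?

Judging a mixture from an early sample is risky when a later step passes some sequences more readily than others. The members that it disfavours end up rarer than the count suggests. With cloned pools, ligation, transformation and plating can do this so strongly that amplicon reads greatly overstate how many designs will be recovered.

That error requires a cloning step between the material counted and the material used, and you have none. The tube that you sample is the one that goes into the binding reaction, with any unevenness from synthesis and amplification already in it. Transformants would describe a population that your protein never meets. Sequence an aliquot of the purified amplicon, and calculate representation from those reads as usual.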